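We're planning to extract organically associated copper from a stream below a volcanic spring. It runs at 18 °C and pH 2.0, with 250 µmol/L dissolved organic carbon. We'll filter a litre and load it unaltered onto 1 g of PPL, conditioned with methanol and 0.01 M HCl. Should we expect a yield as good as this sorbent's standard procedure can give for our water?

You'll be keeping a bound fraction and discarding the rest, so I first ask whether much of the target is in a form that won't bind. If so, the extract comes out depleted and unrepresentative. With PPL, that happens in rivers near pH 8, where most ligands are ionised and take their copper through the cartridge. Acidifying such water to pH 2 approximately doubles copper yield, even though some complexes come apart.

That avoidable loss requires ligands that have yet to be protonated. Your stream is already at pH 2.0, so the adjustment has nothing left to do.

So yes, although the percentage recovered will depend on the stream's organic matter. Load the filtrate unaltered, rinse with 0.01 M HCl, dry under nitrogen and elute with at least 5 mL of methanol.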